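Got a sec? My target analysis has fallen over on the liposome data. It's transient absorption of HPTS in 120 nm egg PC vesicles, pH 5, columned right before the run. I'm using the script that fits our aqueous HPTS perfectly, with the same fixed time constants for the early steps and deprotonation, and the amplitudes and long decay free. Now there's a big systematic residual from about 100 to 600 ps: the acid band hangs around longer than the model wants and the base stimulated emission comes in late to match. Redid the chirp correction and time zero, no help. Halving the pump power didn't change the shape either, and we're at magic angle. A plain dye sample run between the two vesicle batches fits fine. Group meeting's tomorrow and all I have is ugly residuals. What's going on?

Most likely deprotonation really is slower in your vesicles, and the fixed aqueous constants can't follow it. HPTS inside PC vesicles can take roughly twice as long to lose its proton. Lingering acid with matching late base emission points that way, and your controls clear the instrument.

Free the deprotonation constant first, starting near 200 ps, and treat it as an effective value. If structure remains, fit two parallel populations, one fixed at aqueous values and one slower, starting around 300 to 500 ps. I'd suspect dye associated with the PC headgroups, since even a 120 nm vesicle has tens of millimolar lipid facing its lumen. If that fit is unstable, report the acid band's half-decay times.

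For tomorrow, overlay the free and vesicle kinetics, with residuals before and after refitting. The slowdown is a result, with binding as your hypothesis. Test it later with anisotropy, or by adding empty vesicles to free dye, where the slow fraction should grow with lipid. Go up to tens of millimolar, or unbound dye may hide it.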